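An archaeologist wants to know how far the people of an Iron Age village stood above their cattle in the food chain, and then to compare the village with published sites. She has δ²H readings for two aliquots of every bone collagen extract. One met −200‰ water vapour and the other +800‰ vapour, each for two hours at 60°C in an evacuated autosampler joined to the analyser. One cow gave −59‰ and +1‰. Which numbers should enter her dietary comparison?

The dietary signal lies in hydrogen that does not exchange, so she must first separate it from hydrogen acquired in the laboratory.

1. Write each reading as a mixture. If a fraction f exchanges, δtotal = f × δexchangeable + (1 − f) × δnon-exchangeable.
2. Link the exchanging part to the water. With fractionation factor α, δexchangeable = α(δwater + 1000) − 1000.
3. Subtract one aliquot's equation from the other's. Their non-exchangeable hydrogen is identical and cancels, leaving f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)].
4. Insert the readings. With α = 1, the cow has f = 60/1000 = 0.06. She should state α, although choosing 1.08 moves f by only about half a percentage point.
5. Rearrange the mixture to give δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f). The cow's value is (−59 + 12)/0.94 = −50‰.
6. Repeat for every individual, then subtract the cattle mean from the human mean.

The decision that matters most is to keep the measured fraction. About 6%, or roughly 5–10%, is expected from online equilibration at this temperature and duration. The widely quoted 17–25% rests largely on offline procedures, where re-adsorbed vapour may add to the apparent exchange. Even half of that range tends to overshoot.

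Had she distrusted her result and inserted 20%, the cow would become (−59 + 40)/0.80, or about −24‰, which is 26‰ too high. Differences between humans and cattle would also stretch by 0.94/0.80, or nearly a fifth. Either error could be mistaken for diet.

The low fraction has not been found consistently across laboratories, so she should verify it with repeat pairs run alongside standards. Before adding other sites, she should also establish how their samples were equilibrated and whether f was measured or assumed.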